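The job of the moody-GAL4 driver is to switch on chosen genes in one class of glia at the surface of the fly brain. In early larvae it also switches them on in many interior glia. An effect attributed to the surface layer may really originate beneath it.

A routine PCR has the job of sorting Listeria into serotypes. Some strains have acquired or shed the genes it detects, and are wrongly filed under serotype 1/2b. Repetition returns the same mistake, whereas full serology exposes it. In both methods, a rule that works on familiar material admits outsiders elsewhere, and only independent identification reveals them.

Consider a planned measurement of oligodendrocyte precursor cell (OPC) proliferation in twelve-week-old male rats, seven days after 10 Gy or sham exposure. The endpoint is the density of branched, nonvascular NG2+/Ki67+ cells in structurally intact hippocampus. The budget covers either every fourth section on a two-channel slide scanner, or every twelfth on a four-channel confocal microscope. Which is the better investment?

As written, either option infers lineage from one antigen in treated tissue. Should the treatment mobilize other cells that carry it, denser sampling will only measure the mixture more precisely. NG2 is the counterpart of the driver and the PCR pattern, and microglia are the interior glia or misfiled strains. The scanner, with both channels occupied, would tend to deliver an inflated OPC response with no means of detecting the error. Moreover, a bacterial isolate can be retested separately, but here the second identifier must be seen on the very same cell.

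Dividing microglia can label for NG2 and retain extensive processes even where there is no overt damage. Their numbers rise about eightfold a week after this dose in eight-month-old rats, and probably rise in younger adults too, so these cells cannot be assigned to OPCs until Iba1+ ones are excluded. Take the confocal and give a spare channel to Iba1. Collect stacks at about 0.5 µm steps, and require labeling around each Ki67+ nucleus. Report Iba1+ cells and nonvascular NG2+/Iba1− presumptive OPCs separately, per cubic millimeter, for both groups.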